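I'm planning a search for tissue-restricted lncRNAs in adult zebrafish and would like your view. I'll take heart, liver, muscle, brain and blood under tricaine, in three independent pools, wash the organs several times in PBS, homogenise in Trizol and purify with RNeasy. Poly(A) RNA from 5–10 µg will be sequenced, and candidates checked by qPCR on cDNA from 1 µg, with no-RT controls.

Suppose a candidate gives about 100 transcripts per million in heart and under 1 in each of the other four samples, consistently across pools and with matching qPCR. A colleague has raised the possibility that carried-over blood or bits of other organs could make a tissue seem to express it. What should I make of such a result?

Consider the transcript's journey. It sits inside a cell through a few minutes of anaesthesia, dissection and washing, until Trizol halts both synthesis and decay. Brief handling can induce stress transcripts, but is unlikely to create a reproducible hundredfold difference confined to one organ. The washes remove loose blood, although some nucleated red cells will remain among the heart's trabeculae.

Could the transcript have arrived in those cells? A contaminant must be richer in it than the sample it contaminates. If blood supplied even 10% of the heart's mRNA, it would need about 1,000 transcripts per million to explain the signal. It has under 1, as do liver, muscle and brain, so carry-over from any of them would only dilute the candidate.

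An unsampled neighbour, such as pericardium, is harder to exclude strictly. However, a 1% contribution would require roughly 10,000 transcripts per million, extraordinary for a lncRNA, with similar contamination in all three pools.

The result should be read as a real heart-enriched transcript, at least about a hundredfold above the other four tissues. Carry-over does not explain it. The claim applies to the tissues surveyed, and in situ hybridisation would identify which cardiac cells make it.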